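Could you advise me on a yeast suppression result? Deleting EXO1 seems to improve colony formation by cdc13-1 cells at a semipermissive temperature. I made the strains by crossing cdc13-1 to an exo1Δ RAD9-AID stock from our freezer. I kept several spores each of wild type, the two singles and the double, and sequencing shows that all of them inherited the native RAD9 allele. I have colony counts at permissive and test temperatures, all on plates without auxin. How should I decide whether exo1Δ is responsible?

You can make the ordinary comparison between the double mutant and cdc13-1 alone.

A degron complicates this kind of experiment when the scored cells carry it. Even uninduced, it can leave too little of a protein such as Rad9, suppressing a mutant while the wild type appears fine. That would call for protein measurements and mutants with and without the tag. Your spores all inherited native RAD9, so the tag was left behind in the cross and those controls are unnecessary.

Grow independent cultures from your separate spores. For each, divide the dilution-corrected colony count at the test temperature by that at the permissive temperature. Subtract the mean for cdc13-1 from the mean for cdc13-1 exo1Δ, and calculate a confidence interval from the variation among cultures. Check the wild type and exo1Δ alone for any general difference in plating.

If the improvement is clear and consistent across spores, report that deleting EXO1 suppresses cdc13-1 at that temperature.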